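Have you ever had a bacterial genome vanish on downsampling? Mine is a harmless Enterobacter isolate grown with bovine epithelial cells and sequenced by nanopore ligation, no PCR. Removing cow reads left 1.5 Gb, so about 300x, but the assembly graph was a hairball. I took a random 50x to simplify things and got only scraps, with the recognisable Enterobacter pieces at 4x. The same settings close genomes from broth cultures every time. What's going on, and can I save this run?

Your 300x is probably mostly not Enterobacter. Getting 4x from a nominal 50x implies that it makes up about 8% of the bases, so the whole run holds roughly 120 Mb, or 24x. That should give a decent draft, though it may not close.

The likeliest remainder is bovine satellite DNA, which is poorly represented in many references and makes hairballs and false plasmids. Next come poor reads that failed to map, then a culture contaminant such as Mycoplasma.

1. Map the full 1.5 Gb to a broth assembly of this isolate, or a close relative, using minimap2 -ax map-ont. Fairly even depth near 24x confirms the diagnosis.
2. Inspect and BLAST a few dozen reads that don't map. Tandem repeats call for a more complete cow reference, including unplaced scaffolds, and poor reads for a Q10 filter. Mycoplasma hits mean removing those reads and testing the cell stock.
3. Selecting against a relative can lose plasmids and strain-specific islands, so also select by Dam methylation, which Enterobacter has and cows lack. Rebasecall with a 6-methyladenine model, preserving MM and ML tags. Try keeping nonhost reads with at least three confidently called GATC sites, half or more methylated, checking that almost no cow reads pass that cutoff.
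4. Assemble all the Enterobacter reads without downsampling, using Flye with --nano-hq for recent chemistry.
5. Also try --meta on the cleaned nonhost reads, since small plasmids can fail both selections. Check extra circles against cow repeats.

If it stays fragmented, rebasecall with the super-accuracy model or sequence leftover library to reach 40 to 50x of mapped depth. If you only need the isolate's genome, a broth culture is the easiest fallback.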